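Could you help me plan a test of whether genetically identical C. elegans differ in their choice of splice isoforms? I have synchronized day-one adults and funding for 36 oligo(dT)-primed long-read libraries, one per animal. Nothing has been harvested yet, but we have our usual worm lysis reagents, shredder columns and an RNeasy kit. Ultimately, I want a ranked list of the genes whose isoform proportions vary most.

Your ranking depends on how you open the animals. Oligo(dT) priming captures only the 3′ piece of a broken transcript, so uneven damage can pass for variable isoform choice. The usual warm detergent and proteinase K incubation can cause that damage while leaving yield normal, and neither of your columns will undo it. Omit it entirely and bead-mill intact worms, which recovers about as much RNA.

Put each washed adult into 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. Mill immediately at room temperature for two 2-minute runs at 20–30 Hz, reversing the rack between them. Spin for 3 minutes at full speed, mix the supernatant with an equal volume of 70% ethanol, and purify by RNeasy.

Pilot these settings on three pools of about 30 worms, aiming for an RNA Quality Number of at least 8. One worm gives too little RNA to score reliably, so include a control pool at harvest. Before ranking genes, check each animal's cDNA sizes and gene-body coverage, and distrust isoform differences that track 3′ bias.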